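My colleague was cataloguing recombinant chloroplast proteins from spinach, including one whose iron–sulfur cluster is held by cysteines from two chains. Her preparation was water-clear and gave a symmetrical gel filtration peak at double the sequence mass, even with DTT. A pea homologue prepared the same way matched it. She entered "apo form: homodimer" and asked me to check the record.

The cysteine site spans two chains, so colorless stray zinc could join them despite DTT. The pea protein may simply share that contaminant. Leave the entry blank for now. Treat the protein overnight at room temperature with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, and rerun it beside equally concentrated untreated material. Also size a folded mutant with alanines at the bridging positions, and rebuild the cluster anaerobically after removing the chelator. Enter "monomer" if stripping and mutation each separate the chains and cluster loading rejoins only the wild type.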